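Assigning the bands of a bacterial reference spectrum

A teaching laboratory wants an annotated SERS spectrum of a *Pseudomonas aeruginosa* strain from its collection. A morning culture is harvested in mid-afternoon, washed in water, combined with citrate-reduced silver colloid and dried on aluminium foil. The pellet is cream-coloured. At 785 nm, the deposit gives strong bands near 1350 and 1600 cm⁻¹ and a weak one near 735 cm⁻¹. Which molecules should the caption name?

The usual approach is to exclude secreted pigments because the cells were washed, and then to match every peak to a nucleobase table. Its flaw is that washing removes only what lies outside the cells. Drying kills most of them and appears to release their contents onto the silver, including metabolites that are normally exported.

Pyocyanin can thus dominate a late exponential sample. Its contribution need not follow its accumulation in broth, and may be negligible both earlier and in a blue-green stationary culture. Establish the assignment as follows.

1. Inoculate to an optical density of 0.15 and harvest in early exponential, late exponential and stationary phase, at roughly 3, 6 and 24 hours.
2. Bring each harvest to an optical density of 0.3 and check by plating. A severalfold excess of cells can change the pattern, probably through competition for silver sites, and normalisation cannot undo this.
3. Wash the cells from 1 mL three times in water, add 80 µL of colloid, and dry 10 µL drops on foil for 90–180 minutes.
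4. Measure the ring with a spot about 60 µm wide, or average many positions.
5. Compare entire spectra with standards on the same colloid. Pyocyanin is expected near 1350, 1560 and 1600 cm⁻¹, and guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹.
6. Measure colloid alone, sterile medium, the filtered last wash, and supernatant from an undried mixture of cells and colloid. Bands found only with dried cells support release during drying.
7. Collect triplicates on three separate days and select a reproducible harvest time.

Here pyocyanin is the leading candidate. If the standard matches, the caption should name it and state the growth phase. Its intracellular origin remains an inference from limited evidence, and some isolates give nucleobase bands instead, so each strain and medium needs its own series.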